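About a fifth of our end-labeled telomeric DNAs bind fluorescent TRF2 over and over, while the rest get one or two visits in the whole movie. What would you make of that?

I'd first suspect that the busy DNAs carry more binding sites, either because several DNAs share a spot or because repeat numbers vary. Telomeric repeats readily shorten during cloning and PCR, so the quiet majority could be the defective ones.

Compare marker brightness and bleaching steps between the groups. If busy spots have multiple steps, dilute the DNA and analyze only singles. Otherwise, check length and annealing on a gel and purify the full-length duplex, since TRF2 needs double-stranded repeats for its usual binding.

Also score DNA-free positions for sticky surface patches, then wash and add fresh TRF2. If the same DNAs stay busy, suspect the DNA or its surroundings. If different ones take over, bound TRF2 may be recruiting more, which a concentration series would test.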